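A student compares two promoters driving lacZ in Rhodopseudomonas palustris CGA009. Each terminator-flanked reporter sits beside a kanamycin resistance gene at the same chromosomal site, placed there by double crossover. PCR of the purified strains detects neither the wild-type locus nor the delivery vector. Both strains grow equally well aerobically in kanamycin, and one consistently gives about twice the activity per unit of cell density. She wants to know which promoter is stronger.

**1. When does kanamycin distort such comparisons?**

It can do so when reporters ride on introduced replicating plasmids. It maintains pBBR1 with mRFP, yet lacZ cargo or an RSF1010 origin can drop below one copy per chromosome. Such work calls for gentamicin, with wild-type killing and copy number checked.

**2. Does that apply here?**

No. Both reporters are chromosomal and fully segregated, so every cell inherits one and there is no reporter plasmid to lose.

**3. What should she do?**

She should keep kanamycin, compare background-corrected activities across replicates, and report one promoter as roughly twice as strong under these conditions.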